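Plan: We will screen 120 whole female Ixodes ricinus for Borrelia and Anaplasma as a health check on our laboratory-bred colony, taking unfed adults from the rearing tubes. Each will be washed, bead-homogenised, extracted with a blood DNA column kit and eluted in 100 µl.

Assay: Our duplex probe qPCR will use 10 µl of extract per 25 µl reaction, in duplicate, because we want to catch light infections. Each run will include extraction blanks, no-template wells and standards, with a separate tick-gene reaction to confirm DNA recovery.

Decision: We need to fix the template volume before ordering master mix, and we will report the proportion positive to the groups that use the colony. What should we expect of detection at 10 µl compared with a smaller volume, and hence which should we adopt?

At 10 µl, each well receives a tenth of a tick's extract, and our duplicates together sample a fifth. If we recover ten target copies from a lightly infected tick, the chance that at least one reaches a well is nearly 90 percent, compared with about 65 percent at 5 µl and 35 percent at 2 µl. With several hundred copies, any of these volumes should work. The larger volume therefore helps with just the infections we want to catch, provided the extract doesn't inhibit the reaction.

That deserves thought, because extract will make up 40 percent of the well. An engorged female weighs a few hundred milligrams, much of it blood meal, and could overload a column and carry haem through. Ours are unfed and weigh around 2 mg, with only the remains of the nymphal meal, which is far below the roughly 25 mg of tissue such columns usually accept. Washing and column purification should leave little inhibitor from so small an input.

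Tick DNA itself is also unlikely to interfere. A yield of a microgram or two would put 100 to 200 ng in each well, which probe assays normally tolerate. If our elution buffer contains 0.5 mM EDTA, the reaction gets 0.2 mM, against several millimolar magnesium. Competition within the duplex would need a heavy infection with one organism alongside a trace of the other, which is improbable in a laboratory colony and would flag that tick anyway. Our blanks cover contamination, and the tick gene will expose failed extractions, although an abundant target like that can still come up despite mild inhibition.

The tightest constraint is space. With 12.5 µl of a 2× mix and 10 µl of extract, we have 2.5 µl for four primers and two probes, so they need to go in as a concentrated premix.

We can be fairly confident that 10 µl will detect light infections better than a smaller volume, lowering the detection limit about twofold relative to 5 µl and fivefold relative to 2 µl. We should adopt 10 µl and order the master mix.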